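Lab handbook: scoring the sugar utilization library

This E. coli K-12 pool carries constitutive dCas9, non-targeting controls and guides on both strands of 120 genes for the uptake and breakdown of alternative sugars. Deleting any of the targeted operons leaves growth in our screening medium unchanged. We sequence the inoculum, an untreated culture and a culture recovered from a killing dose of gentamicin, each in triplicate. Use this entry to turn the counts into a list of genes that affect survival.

Guides pairing with the coding strand repress strongly, while those pairing with the template strand usually lower expression only slightly. That slight reduction matters for highly dosage-sensitive genes, such as ribosomal genes. Their strong guides vanish under constitutive dCas9, leaving template-strand guides as partial loss-of-function alleles that can reveal stress tolerance.

Every operon in this library can be deleted without slowing growth. Its strong guides should therefore persist, and there are no lost essential genes to recover. Use ordinary coding-strand scoring.

1. Annotate each guide's strand and take the coding-strand guides forward. Template-strand guides should be nearly neutral for these targets, so averaging them in would dilute real effects.
2. Convert counts to frequencies within each sample. This removes differences in sequencing depth.
3. Calculate log2(untreated/inoculum) for baseline fitness and log2(gentamicin/untreated) for the drug response. Keeping both helps distinguish a growth effect from a response to treatment.
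4. Set the untreated count cutoff where replicates begin to disagree, and require two passing guides per gene. Sparse counts give unstable ratios, and a lone guide may act off target.
5. Build the null from the non-targeting guides. They experience the same handling and sampling noise without repressing a target.
6. Average each gene's passing guides and calculate Z = (gene mean − null mean)/null standard deviation. This expresses the response relative to control scatter, with positive values suggesting protection and negative values suggesting sensitization.
7. Compare each gene's guides with the null by a Mann-Whitney test and correct for multiple testing. Testing many genes otherwise produces chance hits.
8. Confirm candidates individually with colony counts before and after treatment, since sequencing measures only relative abundance. Check operon position as well, because repression also affects downstream genes.

Report the coding-strand scores as the final gene results.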